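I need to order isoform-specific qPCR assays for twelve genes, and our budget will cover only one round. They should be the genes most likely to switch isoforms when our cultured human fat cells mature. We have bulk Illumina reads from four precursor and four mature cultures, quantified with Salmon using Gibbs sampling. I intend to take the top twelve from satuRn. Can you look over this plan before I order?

With four replicates, satuRn has little power, so choose your targets with diffSplice in edgeR 4.6 or later. Shared reads inflate the variance of isoform counts. Import with catchSalmon, compute `catch$counts / catch$annotation$Overdispersion`, then filter, normalize, fit glmQLFit, run diffSplice and rank with topSplice. Divided counts also suit limma and DEXSeq's gene tests, but barely help DRIMSeq. Any satuRn comparison needs raw estimates, because division promotes false hits toward its top. Findings differ across labs, so before ordering, confirm that division brings ambiguous transcripts back onto the trend of variability against abundance.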